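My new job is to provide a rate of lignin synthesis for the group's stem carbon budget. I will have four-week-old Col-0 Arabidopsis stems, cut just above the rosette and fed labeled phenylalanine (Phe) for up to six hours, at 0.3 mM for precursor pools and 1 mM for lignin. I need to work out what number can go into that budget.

I should sample the bottom 2 cm by itself. Six hours at 0.3 mM leaves free labeled Phe and p-coumarate some twenty to thirty times more concentrated there than higher up, so whole stems dilute the signal. That gradient isn't established at 1 mM, but the base is workable for flux. I'll multiply the labeled fraction of released monomers by total lignin and take the slope over time. Feeding probably speeds lignification, so I will enter the rate in the budget explicitly as flux in a fed cut end.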